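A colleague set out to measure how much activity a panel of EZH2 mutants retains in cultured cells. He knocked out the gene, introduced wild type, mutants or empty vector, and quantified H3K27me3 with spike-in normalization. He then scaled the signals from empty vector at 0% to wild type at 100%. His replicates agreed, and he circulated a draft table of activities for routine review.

The main revision is to reset zero using cells rescued with catalytically dead EZH2. EZH1 protein can increase after knockout and drop back with either active or inactive rescue, plausibly because EZH2 displaces it from shared subunits. The draft may thus subtract a background that normally assembling mutants do not have.

Weak mutants suffer most. If empty vector lies at fraction f between dead and wild type, activity a is reported as (a − f)/(1 − f). For a hypothetical f of 0.2, a 20%-active mutant disappears, and an inactive one reads −25%, which could be mistaken for special dominant-negative behavior. Agreement among replicates cannot exclude this bias.

I recommend repeating the experiment as follows.

1. Make an active-site mutant that spares binding surfaces, such as Y731F, and confirm the isoform numbering.
2. Prepare dead, wild-type, mutant, empty-vector and control-guide arms side by side in bulk cells.
3. Sort on a linked fluorescent marker for equal, near-endogenous expression. A workable schedule delivers guide and rescue together, with sorting on day 7 and harvest on day 14.
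4. Test every construct, including the dead one, by western blot and co-immunoprecipitation. Blot EZH1 in all arms.
5. Obtain S, the spike-in-normalized signal over fixed target regions.
6. Compute 100 × (S_mutant − S_dead)/(S_WT − S_dead) within each independent replicate, listing empty vector separately.
7. Check that wild type resembles the control-guide arm and that EZH1 is similar across rescues.
8. Flag unstable or non-assembling mutants and compare them with empty vector, because persistent EZH1 may resemble partial function.

A zero score does not establish a broken active site, since a nucleosome-contact mutant may still methylate free histones.

Support for the baseline gap comes from a single cell line and implicates EZH1 only by correlation. It matters more for percentages than for broad defective-or-normal calls. If his two baselines agree, he can use either.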